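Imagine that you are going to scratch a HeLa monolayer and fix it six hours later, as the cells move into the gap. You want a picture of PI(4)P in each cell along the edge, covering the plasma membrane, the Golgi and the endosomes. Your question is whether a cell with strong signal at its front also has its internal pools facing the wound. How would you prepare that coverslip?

Stain it with a purified, fluorescent PI(4)P probe, SNAP-tagged P4C, using warm fixation and cold saponin staining. In HeLa cells, that shows you all three pools at once.

Most of you would have reached for an antibody. But in saponin an antibody gives you the plasma membrane without the Golgi, and in digitonin it gives you the reverse. You would have the front of one cell and the Golgi of another.

Here is the procedure. Bring 4% paraformaldehyde with 0.2% glutaraldehyde in PBS to 37°C, put it on the cells, and wait 20 minutes at room temperature. Rinse twice. Quench for 20 minutes with 50 mM ammonium chloride in PBS. Now go onto ice and wash with cold buffer, which is 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. Stay on ice for 45–60 minutes of staining in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. Wash three times in cold buffer. Fix again with 2% paraformaldehyde in PBS, ten minutes on ice and ten at room temperature. Then quench, rinse and mount.

Why insist on every detail? The probe and antibody patterns were seen in separate experiments. The credit may belong to the probe, or it may belong to the conditions, so you keep both.

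The first time, include a Golgi marker. Also treat separate coverslips for 30 minutes before fixation with vehicle, 100 nM GSK-A1 or 100 nM PI4KIIIβ-IN-10. The first inhibitor should weaken the surface signal, and the second the Golgi signal. If a pool is missing or won't respond, compare live cells weakly expressing GFP-P4C, then try adjusting the fixation or detergent.

Remember that darkness doesn't prove there is no lipid. Strongly expressed PI(4)P sensors can abolish staining, so avoid such cells. Nor does brightness tell you which compartment holds more, because detection may be uneven. For our wound, then, run the complete recipe and capture all three pools in every edge cell.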